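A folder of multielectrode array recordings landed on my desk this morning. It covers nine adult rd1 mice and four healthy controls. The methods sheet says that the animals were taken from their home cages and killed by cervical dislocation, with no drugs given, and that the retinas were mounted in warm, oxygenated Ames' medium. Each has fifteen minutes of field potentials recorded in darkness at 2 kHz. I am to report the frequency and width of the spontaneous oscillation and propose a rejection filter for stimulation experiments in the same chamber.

Signals like these arise when a retina loses its photoreceptors and its coupled bipolar and AII amacrine cells fall into rhythmic activity. The rhythm depends on potassium conductances and inhibition, so drugs reaching that network can change what an electrode sees.

That matters when the recording comes from an anaesthetised mouse. Urethane gives a slow, sharp rd1 peak near 7-8 Hz, whereas ketamine/xylazine gives a broader one at 10-15 Hz, and diazepam nearly removes it. Here, though, the mice received no drugs and the tissue sat in plain medium. There is no anaesthetic effect to allow for, and the filter will be used in the same preparation. I can do the ordinary analysis and take the answer at face value.

1. I will discard dead or poorly contacting channels, cut the rest into five-second epochs and filter them at 1-45 Hz.
2. I will reject epochs with perfusion or electrical artefacts, calculate a power spectrum for each remaining epoch and average these within each retina.
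3. I will fit log power as an aperiodic background plus Gaussian peaks, and inspect each fit by eye. The mean of the main Gaussian is the centre frequency, and its standard deviation multiplied by 2.355 is the full width at half maximum.
4. I will put the healthy retinas through the same steps. They should lack the peak, and a peak shared by both groups would send me looking at the pump or electronics.
5. Where a mouse contributed two retinas, I will average their estimates so that each animal counts once.
6. I will centre the filter on the median frequency across animals, then widen the median width enough to cover the spread of their centres.

My report will give the individual values, the proposed stopband and the bath conditions. Nothing here calls for new recordings or an adjustment to the fitted numbers.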